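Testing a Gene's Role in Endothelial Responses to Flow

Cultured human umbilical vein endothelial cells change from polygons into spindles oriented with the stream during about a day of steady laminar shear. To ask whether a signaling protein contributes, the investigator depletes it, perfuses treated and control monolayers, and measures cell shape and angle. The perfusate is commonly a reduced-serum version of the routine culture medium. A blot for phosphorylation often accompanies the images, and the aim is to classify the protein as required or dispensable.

Such a classification may hold only for the basal medium used. VEGFR2 depletion suppresses alignment and elongation in M199, whereas both proceed in EBM-2 containing 2% serum. Growth supplements do not account for this, because the requirement remains in M199 with just 2% serum. Nor does phosphorylation predict it: shear activates VEGFR2 in EBM-2 too.

Before declaring any protein dispensable, cross the knockdown with both basal media. Hold donor, serum and shear constant, for example at 2% serum and 15 dyn/cm², and introduce the test medium four hours before flow. Add Tie-2 knockdown, which impairs both responses in either medium, to show that the assay can register a defect. Calculate elongation and the parallel and perpendicular fractions for each channel. Then test the interaction between medium and knockdown directly, since significance in one medium and its absence in the other does not establish a difference.

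This behavior is documented by a single laboratory and remains unexplained. It should be checked afresh for complete EGM-2, other endothelia or disturbed flow, and cannot be assumed for living vessels.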